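Can a gene be expressed without the polymerase that its plasmid was designed for? A high-copy T7 vector in E. coli lacking T7 polymerase can make more of a scarce protein than the chromosome does. Possibly the host's enzyme transcribes each of the many copies a little.

Likewise, volunteers asked to abandon deliberate aiming during a reaching test probably keep some of it. When their aiming is large, that portion passes for improved unconscious learning. The shared arithmetic is that a small share of something large can be substantial.

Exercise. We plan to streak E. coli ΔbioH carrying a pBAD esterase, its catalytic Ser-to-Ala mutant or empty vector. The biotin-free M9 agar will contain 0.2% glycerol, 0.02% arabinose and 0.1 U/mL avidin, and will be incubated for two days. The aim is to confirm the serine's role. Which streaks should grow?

Solution. A supposedly inactive component is being supplied in bulk, so any lingering function is multiplied. Enzyme molecules take the place of plasmid copies, and their leftover catalysis, like leftover aiming, inflates the score. The wild type should grow and the vector fail, but the mutant may grow too, since cells need mere traces of biotin. Its serine would then seem irrelevant.

Such rescue occurs, though perhaps not with every esterase. Make the deciding plate the same medium without arabinose, provided that the wild type complements there. Expect the mutant to fail on it, and interpret growth restricted to the induced plate as severe impairment, consistent with removal of the nucleophile.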